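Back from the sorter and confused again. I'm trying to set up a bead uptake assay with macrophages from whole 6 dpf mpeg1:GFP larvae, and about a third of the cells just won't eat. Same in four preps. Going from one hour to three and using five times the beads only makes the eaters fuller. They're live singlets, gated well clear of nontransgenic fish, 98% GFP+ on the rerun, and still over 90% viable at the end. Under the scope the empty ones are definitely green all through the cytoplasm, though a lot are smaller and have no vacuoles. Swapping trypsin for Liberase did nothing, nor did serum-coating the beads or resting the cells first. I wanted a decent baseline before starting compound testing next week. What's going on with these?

Most likely many of the empty cells aren't macrophages. Even at this age, mpeg1:GFP cells from whole larvae include metaphocytes, NK-like cells, dendritic-like cells and neutrophils. They express mpeg1 themselves, so your 98% measures GFP purity only. NK-like cells and metaphocytes should take up few beads, which fits small, empty cells and a plateau that survives everything you've tried. Some could still be immature macrophages.

I'd stop optimising uptake and check identity this week. Sort bead-positive and bead-negative cells for qPCR, using mfap4 for macrophages, epcam and cldnh for metaphocytes, eomesa and gata3 for NK-like cells, flt3 for dendritic-like cells and mpx for neutrophils. Those last two types may also be among the eaters.

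If the empty fraction is low in mfap4 and enriched for the others, two thirds eating is a usable baseline, reported as uptake by mpeg1-positive cells. For macrophage-specific claims, cross in a red mfap4 reporter and confirm hits in double-positive cells, checking them with the same markers because dendritic-like cells may carry both reporters. Meanwhile keep the gate, since tightening it around large cells would discard some eaters too.

For next week, use one hour and your original bead dose, or less if the eaters are already packed, because a saturated assay hides modest effects. Record both the percentage of bead-positive cells and the median bead signal within them. Since the percentage has already plateaued, an enhancer will probably show up as more beads per eater, while an inhibitor could lower either measure.

Split each prep across vehicle and compounds so they share the same cell mixture, keep DMSO matched at around 0.1%, and normalise to that prep's vehicle wells. Include a control on ice or with about 10 µM cytochalasin D, added 30 minutes before the beads, to show how much signal comes from beads stuck to the surface. Aim for at least three independent preps, treating each as one replicate. Keep the viability dye in and count recovered cells too, because a compound that kills or detaches the eaters will look like an uptake inhibitor.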